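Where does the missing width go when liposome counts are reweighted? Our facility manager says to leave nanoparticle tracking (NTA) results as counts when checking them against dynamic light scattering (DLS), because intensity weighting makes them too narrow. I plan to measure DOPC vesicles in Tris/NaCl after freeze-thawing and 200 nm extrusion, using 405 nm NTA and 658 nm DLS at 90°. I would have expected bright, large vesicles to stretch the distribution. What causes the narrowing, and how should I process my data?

The effect is real in your kind of sample, although its cause is unsettled. Thin-shell conversion does little to bring the means together, and it typically leaves the relative variance (RV) about 40% under the DLS polydispersity index (PDI). A polydisperse preparation can then slip below the usual 0.1 cutoff and be called monodisperse.

The likely explanation is that the weighting acts as a window. Small vesicles scatter weakly, while interference across larger shells reduces their scattering toward the detector, so both tails lose weight. Alternatively, NTA may miss or undersize large vesicles, or multilamellar vesicles may break the thin-shell assumption. In that case, the better agreement without conversion would be partly coincidence. The procedure below works as a cross-check under any of these explanations, though it does not establish the true width.

1. Collect three DLS runs of 1 min each, and use cumulant fits to get diameter and PDI.

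2. Take three NTA videos of 30 s each. Discard short tracks, since their noise broadens the distribution.

3. Recover the size distribution by iterative maximum likelihood. Begin with equal weight in all size bins, and repeatedly update the weights to make the observed tracks more probable.

4. After each round, calculate chi-squared between the observed and predicted histograms of mean squared displacement. Stop once it changes by less than 1%. This estimate matches PDI better than assigning a size directly to each track, and about as well as a lognormal fit without imposing a shape.

5. From the number fractions f at diameters d, calculate the mean, m = Σfd, and RV = Σf(d − m)²/m².

Skipping conversion roughly halves the average gap between RV and PDI. For your DOPC, report the number-weighted mean next to the DLS diameter and the unconverted RV next to PDI.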